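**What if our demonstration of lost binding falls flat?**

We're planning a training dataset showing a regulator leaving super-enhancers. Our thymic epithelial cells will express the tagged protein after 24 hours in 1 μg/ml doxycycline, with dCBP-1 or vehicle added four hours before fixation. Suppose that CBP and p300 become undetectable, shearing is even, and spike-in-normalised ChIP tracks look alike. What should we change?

**Best answer**

The usual suspect is an inactive degrader, but undetectable CBP and p300 would rule that out.

Notice instead that a broadly acting drug is being applied to cells expressing an introduced gene. Such drugs can alter the gene's output as well as its product's fate. Long, heavy treatment with the proteasome inhibitor MG132, for example, can lower a protein it was expected to preserve, because its RNA declines for unknown reasons.

With dCBP-1, the shift can go the other way: even four hours can increase doxycycline-induced expression, although the evidence is limited to one line. Your matching tracks could represent more protein with weaker binding, which spike-in normalisation cannot untangle.

Run a quantitative nuclear immunoblot for the tag, using your ChIP timing. If the degrader arm is higher, give it a descending doxycycline series and find the dose that reproduces the vehicle level. Collect new tracks there, checking abundance and depletion again in that batch. Any masked loss should then become visible.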